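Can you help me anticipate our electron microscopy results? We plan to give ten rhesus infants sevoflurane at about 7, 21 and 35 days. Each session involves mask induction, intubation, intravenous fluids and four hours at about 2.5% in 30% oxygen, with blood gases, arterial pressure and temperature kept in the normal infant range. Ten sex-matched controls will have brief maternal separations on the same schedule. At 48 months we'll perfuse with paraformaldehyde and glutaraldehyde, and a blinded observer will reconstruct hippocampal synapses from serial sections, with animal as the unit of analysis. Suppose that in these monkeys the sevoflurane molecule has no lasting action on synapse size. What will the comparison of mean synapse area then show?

With a lasting action of sevoflurane excluded, a systematic difference would have to come from something else that separates the groups, and it would have to persist for almost four years.

The strongest candidate is disturbed physiology. Sevoflurane depresses breathing and lowers blood pressure, and sustained hypoxia, carbon dioxide retention or poor perfusion can injure the infant hippocampus. Here, however, the animals are intubated and given fluids, with blood gases, arterial pressure and temperature held in the normal range. Lasting injury would require a substantial or prolonged departure from those conditions. A brief fluctuation during induction is unlikely to suffice, and four hours of 30% oxygen is only a mild enrichment.

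The exposed infants also spend longer away from their mothers and miss some feeds, which brief control separations do not exactly match. Yet they are unconscious for most of the extra time, and are kept warm and hydrated. The unmatched waking experience amounts to three inductions and recoveries, far short of the prolonged adversity likely to shift average synapse size years later.

Fixation shrinkage and errors in section thickness will affect absolute areas. They would bias the comparison only if they differed between groups. Both groups are perfused at the same age by the same method, long after any acute effect on brain water or blood vessels has passed, so these errors should cancel.

The comparison should therefore show similar mean synapse areas in the two groups, differing only by sampling variation among animals and most likely without statistical significance. Nothing in the anaesthetic procedure as described is likely to produce a lasting difference that would masquerade as an effect of sevoflurane.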